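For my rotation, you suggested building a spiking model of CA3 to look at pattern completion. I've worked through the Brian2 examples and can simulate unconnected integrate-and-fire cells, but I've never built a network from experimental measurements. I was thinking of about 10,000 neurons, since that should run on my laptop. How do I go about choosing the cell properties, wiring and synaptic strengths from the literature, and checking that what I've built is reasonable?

Start by reproducing a published model, then change one thing at a time. Guzman and colleagues (2016, Science) is a good guide because it links measured CA3 connectivity to pattern completion, although its neurons are simpler than yours. Hippocampome.org collects cell and synapse parameters. Record each value's source, method, species and temperature.

I'd use 9,000 pyramidal cells and 1,000 fast-spiking interneurons, both leaky integrate-and-fire with conductance synapses, and debug at a tenth of that size. Reasonable starting values are rest at -65 mV, threshold at -50 mV, and membrane time constants of 30 and 10 ms respectively. Add adaptation later if you need it.

For local recurrent connectivity in rat CA3, take 5% per ordered pair as a probable underestimate. Values near 1% may be too low because patching can mask these connections, possibly through ATP and GTP spilling from approaching pipettes. The size of that bias is uncertain, so check that your conclusions hold from 1 to 15%. Begin at 10%, since a small network otherwise gives each cell too few inputs, and start connections involving interneurons at 10 to 25%. Tune single recurrent EPSPs to about 0.5 mV, with decay constants near 5 ms for excitatory conductances and 10 ms for inhibitory ones.

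Check single cells against published firing curves, then single synapses, then the network with Poisson drive. Aim for irregular pyramidal firing around 1 Hz with faster interneurons, strengthening inhibition if activity runs away.

Finally, strengthen connections within a few assemblies of about 300 cells, stimulate half of one, and measure recruitment of the remainder. Other assemblies should stay quiet, and shuffling the weights should abolish completion.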